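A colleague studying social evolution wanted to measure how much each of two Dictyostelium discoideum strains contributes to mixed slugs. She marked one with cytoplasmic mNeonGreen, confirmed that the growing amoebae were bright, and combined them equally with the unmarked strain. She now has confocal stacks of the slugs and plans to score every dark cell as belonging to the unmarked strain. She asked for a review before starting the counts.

The scoring assumes that marked cells stay green, and this marker may not. When its C-terminus is free, as in the unfused protein, mNeonGreen can fade almost entirely between growth and the slug stage. Faded cells would be credited to the other strain, creating an apparent competitive advantage.

She should repeat the mixtures with Achilles as the stand-alone label, using 488 nm light and a GFP emission filter. Placing mNeonGreen ahead of a partner is an option for fusion probes, but a simple cell marker has no partner. The coaA promoter would help make labeling uniform, though changing the promoter alone will not fix mNeonGreen.

Experience differs among labs, and her strains may behave differently too. She can check by developing each labeled population unmixed, with matched vectors, promoters and microscope settings. For each marker, she should divide the median background-subtracted intensity of about ten slugs, sampled front and rear, by that of growing cells. If mNeonGreen falls far below Achilles, or its unmixed slugs contain many dark cells, the existing stacks cannot give strain proportions.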